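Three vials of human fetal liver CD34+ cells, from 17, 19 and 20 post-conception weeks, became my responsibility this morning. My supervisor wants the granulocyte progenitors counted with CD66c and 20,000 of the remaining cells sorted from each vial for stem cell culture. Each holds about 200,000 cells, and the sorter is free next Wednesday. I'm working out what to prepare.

The remainder could be much smaller than we expect. CD66c, like CD33, stains fetal liver CD34+ cells broadly, perhaps most of them, so I can't call the positives granulocyte progenitors. First I'll stain an aliquot from each donor, place the threshold with a fetal fluorescence-minus-one control, and see what share of CD34+CD38−CD45RA−CD90+CD49f+ cells is positive. Unless it's negligible, I'll drop the CD66c exclusion. I'll also need 20,000 / (measured gate frequency × viability × CD34 purity × recovery) starting cells, so I won't promise a yield yet.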